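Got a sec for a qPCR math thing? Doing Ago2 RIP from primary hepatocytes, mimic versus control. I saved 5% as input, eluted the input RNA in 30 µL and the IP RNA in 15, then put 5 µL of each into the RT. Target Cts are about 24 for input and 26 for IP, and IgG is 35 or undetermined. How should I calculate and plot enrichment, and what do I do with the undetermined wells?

Use percent input. Your RT received 1/120 of the starting material for input (5% × 5/30) and 1/3 of the IP, a 40-fold difference, so percent input = 2.5 × 2^(input Ct − IP Ct), assuming near 100% efficiency.

That gives about 0.63% for Ago2 (0.66% if the IP used the remaining 95%) and 0.0012% for IgG at Ct 35.

Undetermined IgG wells just mean low background. Plot them as open symbols at your detection limit, say Ct 35, and don't normalize to IgG, since you'd be dividing by noise.

Plot percent input on a log axis, pairing mimic and control by hepatocyte prep, and run a paired t-test on the ΔCts from at least three preps. Show a nontarget transcript and input levels too, since the mimic may deplete your target.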